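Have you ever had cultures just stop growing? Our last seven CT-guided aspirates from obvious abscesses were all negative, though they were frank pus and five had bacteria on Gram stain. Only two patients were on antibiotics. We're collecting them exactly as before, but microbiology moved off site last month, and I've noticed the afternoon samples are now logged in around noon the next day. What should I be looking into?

The overnight delay is by far the likeliest cause. Anaerobes and fastidious streptococci can die in transit yet still show on Gram stain, and antibiotics could explain only two cases. Trace one specimen from needle to plate, noting its container, temperature and actual plating time.

Storage may be compounding it, since oxygen kills anaerobes and refrigeration harms some fastidious organisms. Put pus straight into an anaerobic transport vial, keep it at room temperature, and aim for plating within about two hours, using an urgent courier or morning slots. With the lab's agreement, also inoculate aerobic and anaerobic blood culture bottles at the bedside. Keep some plain pus for Gram stain and plates, as bottles let fast growers dominate mixed infections.

Seven straight negatives also makes me question the processing, because staphylococci and coliforms usually survive a night. Check that samples aren't freezing or overheating in the van, and that the lab sets up anaerobic plates for at least five days.

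To tell these apart, split your next aspirate between the current route and immediate delivery. Growth only in the rushed portion implicates transport. If both fail, review culture methods and request 16S PCR, plus mycobacterial and fungal cultures where appropriate.

Tell the microbiologist and treating teams today that these seven may be false negatives, so nobody narrows antibiotics on that basis, and ask for leftover pus to be saved for PCR.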